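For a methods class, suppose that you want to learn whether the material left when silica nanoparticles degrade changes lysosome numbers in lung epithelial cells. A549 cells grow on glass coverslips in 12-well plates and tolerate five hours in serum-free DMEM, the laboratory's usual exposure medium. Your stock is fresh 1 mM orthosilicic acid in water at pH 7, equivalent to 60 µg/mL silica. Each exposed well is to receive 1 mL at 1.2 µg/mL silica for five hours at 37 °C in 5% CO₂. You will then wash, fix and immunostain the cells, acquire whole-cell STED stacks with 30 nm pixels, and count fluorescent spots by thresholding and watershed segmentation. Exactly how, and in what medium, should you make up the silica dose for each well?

Our obvious move is to dilute the stock into serum-free DMEM. The dilution is 60/1.2 = 50-fold, so each well needs 1000/50 = 20 µL, giving 20 µM silicic acid.

Could we be delivering particles instead of dissolved material? Amorphous silica dissolves to roughly 2 mM near neutral pH. Our fresh 1 mM stock is below that, and the dose is 2000/20 = 100 times below it. Even if the medium lowered solubility severalfold, we would not expect polymerisation. With a first pKa near 9.8, the acid also stays almost entirely uncharged and will not trouble the bicarbonate buffer.

Could the water itself disturb lysosomes? We dilute the medium by only 20/1000 = 2%, which a vehicle control matches. Serum withdrawal is a more plausible influence, since cells can tolerate it while still changing their lysosomes. However, controls share the same five hours, and adding serum would introduce another variable without solving any solubility problem.

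What about silica we haven't counted? Our dose is only 1.2 µg per well, and the cells sit on glass. Assuming an 18 mm coverslip, with about 2.5 cm² per face and 1.6 g of silica per cm³, the dose equals a layer 1.2 × 10⁻⁶/(2.5 × 1.6) = 3 × 10⁻⁷ cm thick, or 3 nm. If we assume warm medium removes 0.3 nm in five hours, the background is a tenth of our dose, but severalfold faster leaching would make it substantial. That estimate cannot dismiss the risk, although it doesn't change the recipe.

So we should mix 20 µL of fresh stock into 980 µL of warm, CO₂-equilibrated serum-free DMEM in polypropylene just before use, and replace each well's medium with it, giving controls 20 µL of water instead. We can be confident this adds 1.2 µg/mL as dissolved silica. Our one precaution is to measure silicon in medium incubated for five hours over a cell-free coverslip, so we know what background we are adding to.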